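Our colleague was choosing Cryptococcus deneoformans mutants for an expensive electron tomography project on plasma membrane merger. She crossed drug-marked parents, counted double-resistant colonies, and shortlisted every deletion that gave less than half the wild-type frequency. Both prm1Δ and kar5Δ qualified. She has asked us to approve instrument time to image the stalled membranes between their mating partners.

The shortlist needs another check, because kar5Δ may have no stalled plasma membranes to image. Her ranking combines failure to fuse with failure to grow afterward. Karyogamy often comes early in this species, and although it can form dikaryons, removing KAR5 from even one parent leaves only about a quarter to a third of the colonies, with cell fusion essentially normal.

Before booking, she should label one parent fluorescently in wild-type, one-mutant and two-mutant crosses. At 24 hours, she should score about 100 tube-connected pairs per cross for shared signal. Dividing each fused fraction by the wild-type value gives F. Her dilution-corrected ratios of selective to nonselective colonies, normalized the same way, give R.

Tomography should go to mutants with low F, as expected when both parents lack PRM1. Those with low R and normal F belong in a separate follow-up, where R/F approximates outgrowth if pairing rates match. Since that loss is only inferred, she should check for unfused nuclei with two nuclear colors and watch whether individual products divide.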